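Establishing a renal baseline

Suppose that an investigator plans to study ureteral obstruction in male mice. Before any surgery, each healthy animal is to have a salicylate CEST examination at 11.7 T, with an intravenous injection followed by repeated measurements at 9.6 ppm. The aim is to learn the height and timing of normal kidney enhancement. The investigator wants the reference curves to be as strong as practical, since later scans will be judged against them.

The usual approach is to inject sodium salicylate, because salicylate produces the signal. This gives only about a third of the kidney contrast available from equimolar aspirin DL-lysine. Aspirin must be deacetylated before it becomes visible, yet its contrast climbs faster, and both agents peak at 30–40 minutes.

Acquire pre-injection images, then give 100 µL of 300 mM aspirin DL-lysine intravenously. Image at ±9.6 ppm for about 70 minutes, saturating for 3 seconds at 6 µT each time. Subtract the positive-offset signal from the negative-offset signal and divide by the unsaturated signal. Remove the pre-injection baseline and smooth over about 20 images. The kidneys should enhance clearly while muscle stays flat.

The dose corresponds to about 240 mg/kg of aspirin and cannot be assumed harmless, so watch for toxicity before surgery. Nor is the advantage known to survive kidney injury. Check that in obstructed animals by comparing equimolar aspirin DL-lysine, sodium salicylate, and salicylate plus DL-lysine, and only compare later scans with baselines made with the same agent. For strong healthy reference curves, choose aspirin DL-lysine.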